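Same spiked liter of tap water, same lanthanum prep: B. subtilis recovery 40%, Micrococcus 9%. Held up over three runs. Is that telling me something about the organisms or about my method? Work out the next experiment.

Probably both, through lysis or capture. Micrococcus is considerably harder to break than vegetative B. subtilis, so a gentle extraction under-reports it. Lanthanum capture also varies by species and can be poor in non-autoclaved tap water, probably from low alkalinity. If you keep a tenth of the volume as floc, 9% could mean no enrichment at all.

Check the arithmetic first, though. If you use 16S qPCR against cell counts, B. subtilis has about ten gene copies and Micrococcus about two, which alone could explain the gap. If recovery is already relative to an identically extracted spike, copy number and basic lysis differences largely cancel, making capture or floc interference likelier.

Next, spike three liters with both organisms and flocculate as usual. Extract these by both your current method and with bead beating (0.1 mm beads, two 45-second bursts):

- Use the spike alone as the reference.
- Spike a blank floc just before extraction.
- Split each sample's floc between the methods.
- Filter each supernatant at 0.2 µm and split the membrane.

Compare absolute copies. If beating raises Micrococcus in the spike and floc, it's lysis, so adopt that step. If the spiked blank floc falls below the spike alone, dissolve the floc in EDTA before lysis and check inhibition at 1:10. If Micrococcus is mostly in the supernatant, repeat with and without 20 mM sodium bicarbonate (1.68 g/L), dissolved before adding 0.2 mM lanthanum chloride. Adjusting pH between 7 and 9 is unlikely to help. If capture stays poor, try twice the lanthanum dose or use filtration. A gap may remain, so measure recovery separately for each organism.

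Use fresh cultures, since Bacillus spores and Micrococcus clumps both distort the comparison with plate counts.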